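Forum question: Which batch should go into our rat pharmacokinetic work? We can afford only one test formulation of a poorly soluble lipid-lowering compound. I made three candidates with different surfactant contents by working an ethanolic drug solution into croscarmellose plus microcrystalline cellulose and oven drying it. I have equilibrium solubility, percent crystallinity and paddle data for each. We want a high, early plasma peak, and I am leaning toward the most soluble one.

Best answer: Powders with equal solubility can release drug at very different speeds, and the least crystalline need not be fastest. All your candidates were dried with the cellulose present, which can either hinder or help release, so your best option may be one you have not made yet.

Before committing animals, make a version with the cellulose added last. Dissolve one part drug and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol. Work this into 2.5 parts croscarmellose, dry for a day at 40 °C, and collect the 0.3–0.85 mm granules. Now mix in the dry cellulose.

Test it beside a simple dry blend and an identical composition dried with the cellulose, keeping the granule fraction equal. Send forward whichever dissolves fastest over the first ten minutes or so. You need that check because the recipe is supported only for ezetimibe, and other labs' results are mixed.

Keep your expectations for the rats modest. A large dissolution gain may lift peak concentration while changing total exposure only slightly.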